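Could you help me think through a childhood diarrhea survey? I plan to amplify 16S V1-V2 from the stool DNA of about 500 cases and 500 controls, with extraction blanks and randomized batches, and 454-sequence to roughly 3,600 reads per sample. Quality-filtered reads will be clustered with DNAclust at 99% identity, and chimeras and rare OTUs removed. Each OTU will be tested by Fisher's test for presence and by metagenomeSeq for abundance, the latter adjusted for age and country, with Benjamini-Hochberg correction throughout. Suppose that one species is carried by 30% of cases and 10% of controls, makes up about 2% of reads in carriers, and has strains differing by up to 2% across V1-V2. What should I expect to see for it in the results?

Let's follow this species from stool to table. We start with about 150 case carriers and 50 control carriers, each yielding roughly 72 reads, so sampling will rarely miss it.

Clustering is where those reads could scatter. Across roughly 300 bases, 99% identity allows about three differences from a cluster centre, while our strains differ by up to six. We therefore expect a few main OTUs, plus small satellites from 454 errors. Filtering removes many satellites, but even losing half the reads leaves dozens per carrier.

The more serious cost comes when different children carry different strains, dividing the carriers. An even three-way split gives about 50 cases against 17 controls per OTU, with P roughly 0.00005, which should survive correction across a few thousand OTUs. Five equal groups would be borderline, and ten, at 15 against 5, would probably fail. Such fine, even fragmentation is unlikely with only six variable differences between the most distant strains, and a dominant strain would help us.

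We should expect a few OTUs with the same species assignment, each about three times as prevalent in cases, with the main ones significant by Fisher's test and minor ones possibly missing the cutoff. MetagenomeSeq may agree less strongly, because the difference lies in carriage, with similar abundance among carriers. We should report these OTUs together as one species association.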